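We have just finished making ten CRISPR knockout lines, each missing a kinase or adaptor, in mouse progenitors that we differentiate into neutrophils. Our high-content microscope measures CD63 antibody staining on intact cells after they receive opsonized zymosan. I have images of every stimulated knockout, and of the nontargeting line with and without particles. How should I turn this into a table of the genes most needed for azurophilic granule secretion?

Your table needs another round of plates, with secreted myeloperoxidase (MPO) as the deciding measurement. The microscope sees CD63 delivered by several kinds of vesicle. One knockout may secrete no MPO above background yet keep roughly half its staining, while another loses both together. Sorting by fluorescence could put those genes in the wrong order.

1. Pilot zymosan on the nontargeting line. MPO may only double, so use the scatter to decide how many replicates you need.
2. Seed every line with and without particles, at equal density and for equal times. Signaling knockouts can start with less surface CD63, and subtracting the control line's background would exaggerate their defect.
3. At the endpoint, chill and centrifuge the plates. Store the medium at −80°C with protease inhibitors.
4. Assay MPO by ELISA. Try a 1:30 to 1:50 dilution and adjust it to fall within the standards.
5. Image unpermeabilized cells with a viability dye, a neutrophil marker and anti-CD63, recording intensity and percent positive. Exclude lines with poor survival, whose MPO may have leaked out.
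6. Within each experiment, subtract each line's particle-free value from its zymosan value to get its rise. Compute percent inhibition = 100 × (1 − knockout rise/nontargeting rise), separately for MPO and CD63.
7. Order the genes by MPO inhibition averaged over three or more independent experiments, allowing ties where noise prevents separation.
8. Add columns for CD63 inhibition, resting CD63 relative to control, and each line's own fold rise. Where baselines differ, stain permeabilized cells to see whether total CD63 is reduced.
9. Check zymosan internalization, because poor uptake can also reduce secretion.

Where imaging and MPO conflict, follow the cargo, ideally confirming it with elastase. The discrepancy has little evidence behind its exact size, so it cannot be used to correct your existing images.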